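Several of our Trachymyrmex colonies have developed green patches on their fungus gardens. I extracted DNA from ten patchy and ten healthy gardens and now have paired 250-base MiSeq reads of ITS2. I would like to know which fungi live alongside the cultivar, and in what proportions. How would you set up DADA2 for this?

Those patches could be Trichoderma, whose reads can lose quality halfway along. Standard filtering and merging can then erase it, even where it dominates.

After primer removal, run every library through paired-end Trimmomatic with SLIDINGWINDOW:5:20, cutting each read where it deteriorates. Only then filter the surviving pairs with truncLen=0, learn errors, denoise and merge. Simply relaxing maxEE leaves the tails that block merging.

Evidence for these settings is limited, so compare genus counts and per-garden retention with and without trimming, confirm that long amplicons survive, and culture the patches.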